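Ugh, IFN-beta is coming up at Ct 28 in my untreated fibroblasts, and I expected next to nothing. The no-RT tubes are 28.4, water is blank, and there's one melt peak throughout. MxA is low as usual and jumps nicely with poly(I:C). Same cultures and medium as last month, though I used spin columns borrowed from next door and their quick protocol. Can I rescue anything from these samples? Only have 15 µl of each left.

Yes, they're very likely rescuable. This is almost certainly genomic DNA, since your no-RT is within half a cycle of the sample. IFNB1 has no introns, so DNA gives the same product and melt peak as cDNA. The quick protocol probably skipped DNase, and the low MxA says your cells are fine.

Treat the RNA in solution and avoid another column, which would lose material. With TURBO DNA-free, take 10 µl RNA, 2 µl 10x buffer, 1 µl enzyme and 7 µl water, and incubate for 30 minutes at 37°C. Add 2 µl inactivation reagent, mix for 5 minutes, spin, and recover the supernatant without touching the pellet. Keep the other 5 µl at -80°C. If RNA is scarce, ezDNase or an RT kit with a gDNA removal step works in the same tube.

Try one untreated and one poly(I:C) sample first, with and without RT, then treat the whole set identically and rerun the reference genes too. You want no-RT wells blank or at least five cycles later than their partners. Untreated IFNB1 may become undetectable, so report it as below detection without calculating a fold change.

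Don't subtract the no-RT signal from the existing data, as the values are too close. Your MxA results should stand if their own no-RT controls are clean. Next time, include on-column DNase.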